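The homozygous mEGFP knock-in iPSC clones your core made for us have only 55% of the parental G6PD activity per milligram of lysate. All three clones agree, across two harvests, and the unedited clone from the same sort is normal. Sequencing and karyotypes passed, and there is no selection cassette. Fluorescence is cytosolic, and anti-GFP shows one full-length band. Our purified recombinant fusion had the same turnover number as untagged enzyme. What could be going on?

Most likely the clones contain less G6PD protein. Three matching clones implicate the tag, and neither a normal turnover number nor a clean anti-GFP band tells you how abundance compares with parental.

Start with a quantitative anti-G6PD blot against a parental dilution series, using total protein normalisation and an epitope away from the tagged end. A signal near 55% points to the first two causes below, and a normal signal to the third.

1. Less fusion is made, because the insertion reduces mRNA levels or translation. Check by RT-qPCR across shared exons. Recoding the tag or moving it to the other terminus may help.
2. The fusion is degraded faster, which need not leave visible fragments. If mRNA is normal, a pulse-chase separates this from poor translation. Try another linker or terminus.
3. The tag weakens substrate binding or assembly into active dimers and tetramers, which saturating assays of purified enzyme can miss. Titrate G6P and NADP+ in fresh lysates, and include about 10 µM NADP+ during lysis to stabilise the enzyme. A persistent defect calls for a longer linker or smaller tag.

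The clones may still serve for localisation. For redox or metabolic work, compare NADPH/NADP+ with the unedited clone under oxidative challenge first, since resting cells can hide a deficit. If they differ, we should retag.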